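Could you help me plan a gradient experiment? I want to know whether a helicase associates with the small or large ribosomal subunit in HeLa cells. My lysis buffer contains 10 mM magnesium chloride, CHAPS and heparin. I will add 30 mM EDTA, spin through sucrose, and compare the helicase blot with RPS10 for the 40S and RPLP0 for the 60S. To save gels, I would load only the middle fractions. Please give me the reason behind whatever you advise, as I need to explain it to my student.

Identify the subunits by their rRNA, and blot the whole gradient. In lysate treated as you describe, RPS10 is undetectable in the 40S peak and appears near the top. Your middle fractions would seem to have lost it, while following its band would lead you to the wrong tubes. RPLP0 partly separates from the 60S on size exclusion columns, so it needs checking on your gradient too.

1. Divide one lysate. Leave half untreated and add 30 mM EDTA to the other half, which is enough for dissociation with your 10 mM magnesium.
2. Fractionate both while recording absorbance. Confirm that the treated sample has lost its polysome and 80S peaks.
3. Keep every fraction from top to bottom, along with some input.
4. Extract RNA and protein from each fraction.
5. Locate the 40S by 18S rRNA and the 60S by 28S rRNA, alongside the trace. Do this separately for each gradient, because EDTA-dissociated subunits sediment more slowly than native ones.
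6. Blot all fractions and input for the helicase and both markers. Make sure the rRNA is intact and the proteins are full length, since degradation could be mistaken for release.
7. Compare each protein's distribution with the two rRNAs.

As for the reason, tell your student that the displacement of RPS10 is known qualitatively, but its exact cause is unsettled. EDTA chelates the magnesium that ribosomes need to hold together. That alone may release the protein, or it may merely loosen it, with heparin, detergent or dilution finishing the job. The plan works in either case because it locates the subunits directly.

If the helicase follows one rRNA, that supports association with that subunit. If it moves to the top, leave the question open, since a true ribosomal protein does the same. Use RPS10 as a marker only in the untreated gradient, and assign the treated fractions by rRNA.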